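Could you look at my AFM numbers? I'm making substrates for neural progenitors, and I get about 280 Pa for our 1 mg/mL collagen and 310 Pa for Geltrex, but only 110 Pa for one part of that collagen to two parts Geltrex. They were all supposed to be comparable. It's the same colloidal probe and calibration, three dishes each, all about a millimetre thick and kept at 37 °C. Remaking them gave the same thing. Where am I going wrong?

Your measurements are probably right, and the blend really is softer. Mixing dilutes both networks, leaving collagen at 0.33 mg/mL, where it barely gels, and Geltrex at two thirds strength. Stiffness in these materials scales roughly with the square or cube of concentration, so you'd expect about 10 to 30 Pa from the collagen and 90 to 140 Pa from the Geltrex. The contributions aren't strictly additive, but 110 Pa fits well.

To get near 300 Pa, start from concentrated collagen. For 1 mL, try 667 µL Geltrex plus 333 µL of neutralised 3 mg/mL collagen, mixed on ice, which restores collagen to 1 mg/mL. Geltrex alters fibril assembly, so bracket with final collagen concentrations of 0.5, 1 and 1.5 mg/mL and choose by AFM. Keep the Geltrex lot, gelation time and thickness fixed. If they all stay soft, check that the pH is around 7.4 and look for fibrils by confocal reflection.

If you only have the dilute collagen, you could instead dilute the two pure gels to match the blend, though they'll be fragile.

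Even at matched stiffness, these gels will differ in pore size and ligand density, which neural progenitors also respond to. If your question is purely about ligand identity, polyacrylamide of one stiffness with different coatings is the cleaner comparison.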